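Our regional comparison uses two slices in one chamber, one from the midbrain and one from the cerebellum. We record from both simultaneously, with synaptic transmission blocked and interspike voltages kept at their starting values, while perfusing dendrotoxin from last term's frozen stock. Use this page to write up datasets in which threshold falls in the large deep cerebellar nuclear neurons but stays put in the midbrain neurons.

The usual approach takes an unchanged threshold at face value, which can fail when untested dendrotoxin older than about four weeks has lost potency. Here the cerebellar cells responded in the same bath, so that flaw does not apply.

1. Keep the recordings, because demonstrated activity outweighs storage time.
2. Compute paired threshold changes as usual, since interspike voltages already match.
3. Report little contribution to midbrain somatic threshold if the confidence interval excludes a 1.5 mV fall, because real effects may be only 1.5 to 4 mV.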